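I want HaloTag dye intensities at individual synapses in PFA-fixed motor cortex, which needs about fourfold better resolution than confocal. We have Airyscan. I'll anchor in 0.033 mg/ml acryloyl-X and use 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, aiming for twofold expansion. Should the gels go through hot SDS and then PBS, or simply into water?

Best answer: Most people will worry that twofold is too little, but your Airyscan supplies the other factor of two.

What separates the options is that one disrupts the structure on which your readout hangs. A probe can be bound permanently to its target and still be lost if the target comes loose. Your dye has no hold on the gel except through protein, so denaturation may carry some away, and you would underestimate the amount at each synapse. How much would go is unknown.

Choose water. SDS followed by PBS sounds sensible because softened, highly charged gels swell fourfold or more without salt. Unsoftened sections in your recipe, however, settle at about twofold, so PBS would only sacrifice resolution. Anchor for an hour, soak in the gel solution for 30 minutes on ice, and polymerize for an hour at 37°C. Then trim and give three 1-hour washes in pure water.

This may not hold everywhere, since thick slices in another formulation crack in water, for reasons nobody has isolated. Run one section ahead of the others, checking for damage, doubled landmark spacing and preserved total fluorescence above background.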